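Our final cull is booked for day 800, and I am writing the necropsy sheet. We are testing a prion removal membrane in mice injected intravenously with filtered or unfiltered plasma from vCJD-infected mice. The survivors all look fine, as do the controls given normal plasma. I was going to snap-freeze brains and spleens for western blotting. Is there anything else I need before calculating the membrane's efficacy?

**Best answer:** Add fixed spinal cord for every mouse, controls included. At that age, a mouse can look well and blot negative while carrying prion protein (PrP) deposits that only cord immunohistochemistry reveals. Such silent cases are known after primate blood, so you will have to look to learn their frequency with mouse donors.

Check limb and tail strength before culling. Take the entire cord with its dorsal roots and fix all three levels (cervical, thoracic and lumbar), freezing just small pieces between them. Split each brain and spleen between fixative and freezer. Immunostain everything fixed, and have vacuolation read blind against your old controls.

Revisit earlier neurological culls too. Disease can be transmissible with no abnormal PrP detectable, so label unexplained signs or lesions as suspected. Both presentations are relatively more frequent after plasma, and missing them could flatter your membrane.

Efficacy is 1 − (filtered attack rate ÷ unfiltered attack rate). Give it with confidence intervals for blots alone, for any abnormal PrP, and with suspected cases added. If it drops along that series, suspect breakthrough.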